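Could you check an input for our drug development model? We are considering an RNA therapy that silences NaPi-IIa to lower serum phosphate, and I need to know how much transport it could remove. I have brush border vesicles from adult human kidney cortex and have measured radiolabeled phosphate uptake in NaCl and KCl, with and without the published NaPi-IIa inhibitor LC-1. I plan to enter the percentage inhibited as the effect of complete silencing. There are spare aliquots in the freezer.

That input would probably be 20–40 percentage points too high. LC-1 also blocks NaPi-IIb and NaPi-IIc, the two SLC34 transporters your therapy would spare.

Thaw the spare aliquots and run vehicle, the selective NaPi-IIa inhibitor BAY-767, and LC-1 side by side, titrating to check for plateaus. Subtract KCl from NaCl uptake to obtain V, S, and P, respectively. Your target's percentage is 100 × (V − S)/V. NaPi-IIb/c accounts for 100 × (S − P)/V, and non-SLC34 transport for 100 × P/V. Label these as vesicle shares, since they do not measure reabsorption in patients.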